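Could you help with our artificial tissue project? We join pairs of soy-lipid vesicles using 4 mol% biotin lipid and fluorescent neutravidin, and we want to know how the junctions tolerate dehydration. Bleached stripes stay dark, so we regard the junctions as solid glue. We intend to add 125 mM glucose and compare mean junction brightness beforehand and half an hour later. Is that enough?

Record the total linker signal at each junction from the first seconds after adding glucose. Your glue can flow under load. A persistent stripe shows only that thermal motion cannot rearrange it, whereas trapped water stretches bonds and forces them sideways intact. One late average could miss this entirely.

Add a spectrally separate lipid dye, and check whether dark spots coincide with membrane bulges. With crowded, short bonds, look for small, closely spaced holes near the perimeter and a mostly intact middle, because crowding slows solute and water transport through the gap.

Outline the adhered region afresh in every frame, subtract background and sum the neutravidin intensity. Use unshocked pairs to correct for bleaching. An unchanged sum as holes open supports displacement, and a decline suggests breakage. Conservation has limited evidence behind it, so test it with your lipids.

Do not rely on bright rims or a rising mean, since the junction can expand to accommodate the holes. If you later use sparse linkers, expect blisters to wander and merge, erasing the early pattern.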